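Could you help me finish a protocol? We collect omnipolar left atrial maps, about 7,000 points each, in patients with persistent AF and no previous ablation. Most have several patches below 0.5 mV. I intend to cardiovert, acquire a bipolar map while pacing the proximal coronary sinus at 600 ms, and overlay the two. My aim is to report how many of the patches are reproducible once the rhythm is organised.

Low voltage during AF can come from tissue that always gives small signals, from tissue that falters only when driven quickly, or from disorganised activation. Your overlay would lump the last two together, because it changes rate and rhythm at once. Roughly nine in ten patches that vanish with slow pacing can be expected back at a rate near that of AF.

Keep your 600 ms map, then add one at 250 ms before any ablation. The fast map goes last because it may restart AF. Leave the catheter, settings, pacing site and point density unchanged. Accept only 1:1 capture, and pause for hypotension. If someone cannot sustain 250 ms, record their fastest tolerated interval and analyse them separately.

Pair points within 3 mm and apply 0.5 mV throughout. A patch is fixed if low at 600 ms, functional if low only at 250 ms, and unconfirmed if low at neither. Report all three counts, with fixed plus functional over the total as your reproducible share. That share does not establish fibrosis or a need for ablation.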